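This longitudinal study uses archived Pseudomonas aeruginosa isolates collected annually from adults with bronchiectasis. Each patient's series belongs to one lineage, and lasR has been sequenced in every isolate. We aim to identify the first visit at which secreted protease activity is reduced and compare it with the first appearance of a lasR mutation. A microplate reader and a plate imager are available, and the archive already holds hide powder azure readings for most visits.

Classification will rest on casein and elastin degradation together. The archived hide readings will not determine any call, because a lasR mutant can retain hide digestion after losing most of its activity on the other two substrates. An affected lineage would appear to lose activity late or never. Success with a laboratory reference pair does not exclude this failure in patient lineages.

1. Replicate cultures will be grown identically for 24 hours. Filtrates will be diluted with medium to a common harvest OD600 equivalent, and aliquots will be thawed once.

2. Runs will include sterile medium, filtrate heated at 95°C for 10 minutes, and existing parent and lasR mutant pairs, including clinical backgrounds where available.

3. Paper disks of 6 mm on skim milk agar will receive 30 µL of filtrate. After 16 hours at 37°C, we will image the plates and subtract 6 mm from each clearing diameter.

4. We will shake 100 µL of the same filtrate with 10 mg of Elastin-Congo Red and 900 µL of 100 mM Tris, 1 mM CaCl₂, pH 7.5, at 37°C for a fixed time between 6 and 18 hours. After centrifugation, supernatants will be transferred to microplates for blank-corrected A495 readings.

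5. Wild-type filtrate dilutions will define each assay's usable range and convert readings to relative activity, since zone size is not proportional to enzyme concentration.

6. An analyst blind to isolate genotype and visit will set thresholds between proficient and deficient controls, allowing for replicate scatter. Isolates will be reduced if both activities are low and intact if both are retained. Borderline and split results will be repeated, and persistent splits reported by substrate.

7. Conflicts with genotype will prompt checks for metallic sheen and low 3-oxo-C12-homoserine lactone, which support LasR deficiency. Confirmed conflicts will remain in the analysis.

We will then compare each patient's first reduced isolate with the first mutant one. Support for these substrates comes from few backgrounds in one medium, so we will verify control separation under our conditions.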